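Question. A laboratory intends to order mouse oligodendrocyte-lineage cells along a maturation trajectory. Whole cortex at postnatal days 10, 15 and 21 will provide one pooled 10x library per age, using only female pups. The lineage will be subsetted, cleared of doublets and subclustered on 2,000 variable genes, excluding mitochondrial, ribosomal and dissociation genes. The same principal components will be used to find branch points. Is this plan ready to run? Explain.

Model answer. Uneven sex ratios often trouble pooled litters, but cannot do so when every pup is female.

The weakness is that every point in the series comes from a separate, unreplicated preparation. A disturbance confined to one preparation displaces all its observations, and so resembles an event at that point. If a few genes are inflated in the day 15 library, its cells may sit apart from equally mature cells of other ages, and the trajectory may acquire a false branch or intermediate stage.

The gene selection therefore needs amending first. Cmss1 and Cdk8, despite their everyday appearance, can be raised in one mouse library regardless of cell type. This doesn't happen in every dataset, but they should be excluded along with Gm42418 and Malat1.

Before subsetting, the laboratory should also compare libraries within astrocytes, microglia and the other major types, flagging genes whose absolute log2 fold change exceeds 1 with the same sign in all. Development can produce shared changes, so coherent programs should remain, and only isolated, unrelated genes should be added. The listed genes should leave the variable features before scaling and PCA, with their counts preserved. A branch merits follow-up in replicate libraries if it appears with and without these exclusions and has consistent markers.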